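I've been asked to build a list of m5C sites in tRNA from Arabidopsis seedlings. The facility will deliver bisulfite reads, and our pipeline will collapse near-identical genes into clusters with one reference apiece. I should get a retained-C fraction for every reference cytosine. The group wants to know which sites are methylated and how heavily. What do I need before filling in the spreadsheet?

I need the genes behind each reference, because a reference C can hide members that encode U. In zebrafish TGIRT libraries, misread U is the suspected source of retention at Met-CAT position 20. That isn't established for plants, but the precaution costs me little. I'll tabulate the base in every expressed member at each candidate site. Sites with only C get normal scoring and conversion checks. For mixed sites, dividing by the C-encoding share would magnify any false signal, so I'll leave both the m5C call and the corrected level blank until I know which members contribute the Cs.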